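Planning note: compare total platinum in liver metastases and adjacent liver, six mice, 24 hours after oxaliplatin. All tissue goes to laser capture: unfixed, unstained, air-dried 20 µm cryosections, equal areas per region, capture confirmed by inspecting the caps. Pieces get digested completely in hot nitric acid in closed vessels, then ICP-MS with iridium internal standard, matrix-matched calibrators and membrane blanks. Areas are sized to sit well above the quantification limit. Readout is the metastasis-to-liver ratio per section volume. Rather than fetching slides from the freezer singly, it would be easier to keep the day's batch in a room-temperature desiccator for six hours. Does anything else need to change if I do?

Six hours at room temperature gives enzymes and oxygen more opportunity to act on unfixed tissue, although drying has already slowed most of that chemistry. Proteins and RNA may deteriorate a little, and some platinum may exchange one ligand for another. That would matter if you were measuring intact oxaliplatin or particular DNA adducts. Complete digestion in hot nitric acid erases those distinctions, however, and the platinum species in tissue are not volatile under these conditions. The same atoms reach the ICP-MS whatever they were bound to.

Movement of platinum between metastasis and liver would alter the ratio, but transport over that distance needs liquid. There is no fixative, stain or rinse to supply it, and a desiccator keeps air-dried sections dry. Cold slides can collect condensation when they leave the freezer, but they make that transition once whether fetched singly or together, so batching adds no new exposure. Further drying might shrink the tissue slightly, mostly in thickness because it adheres to the membrane. Your denominator comes from the captured area and the 20 µm cutting thickness, so water loss does not affect it as it would a tissue weight.

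Dry air also encourages static, which can send cut pieces astray. You already inspect the caps, so a failed capture would be seen before it could pass as a low platinum value. The desiccant never touches the tissue, and an ordinary desiccator is an implausible source of platinum. Any contribution from the membrane or acid appears in your membrane blanks, while the sampled areas put the signal well above the quantification limit. Nothing about the wait changes the digest in a way that would upset the iridium standard or the matrix matching.

Keep the day's batch in the desiccator for the six hours. Nothing else needs to change.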